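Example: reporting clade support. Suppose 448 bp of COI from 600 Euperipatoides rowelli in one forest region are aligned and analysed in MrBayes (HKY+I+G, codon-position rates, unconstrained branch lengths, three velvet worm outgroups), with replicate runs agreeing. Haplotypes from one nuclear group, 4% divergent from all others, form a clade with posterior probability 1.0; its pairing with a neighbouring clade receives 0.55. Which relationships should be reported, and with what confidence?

I first ask what this method was built for: homologous sequences, typically from different species, that share one branching history, have similar base composition and retain informative changes. Mitochondrial haplotypes fit reasonably well, since they effectively don't recombine and their AT bias should be similar within this species. A 4% divergence is about 18 differences, enough to support a clade with little saturation, though 448 bp may say little about short internal branches.

Could a clock assumption be forcing the grouping? Branch lengths here are unconstrained, so equal rates weren't imposed. A clock might rearrange the weak pairing, but is unlikely to dissolve such a distinct group. Distant outgroups could also place the root uncertainly, which mainly threatens deeper relationships that I already wouldn't claim.

I'd report the haplotypes from that nuclear group as a strongly supported mitochondrial clade, with posterior probability 1.0 and 4% divergence, noting its agreement with the nuclear grouping. I'd report its sister relationship as unresolved, because 0.55 leaves 45% of the posterior on alternatives, and agreement between runs only shows that this uncertainty is reproducible. I'd collapse that node or label it with its value, and base no conclusions on it.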